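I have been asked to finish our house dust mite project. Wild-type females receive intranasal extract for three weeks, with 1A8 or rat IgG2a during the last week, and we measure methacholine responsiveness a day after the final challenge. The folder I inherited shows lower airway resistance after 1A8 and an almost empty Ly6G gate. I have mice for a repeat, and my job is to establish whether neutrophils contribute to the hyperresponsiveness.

That empty gate tells me little, because the injected antibody blocks the staining antibody. My larger worry is what else disappeared. Mite extract fills the lung with eosinophils, which can express Ly6G during type 2 inflammation. Losing them might lower resistance too.

First, I'll measure eosinophil Ly6G in challenged mice that never received 1A8. The signal may be dim, so I need a fluorescence-minus-one control. Naive lungs could mislead me, and the positive fraction is too poorly established to borrow from another model.

Second, I'll rebuild the gates without Ly6G. Eosinophils will be CD11b-positive, Siglec-F-positive, CD11c-low and high in side scatter. Requiring them to be Ly6G-negative would discard exactly the cells at risk. For neutrophils I'll use CD11b-positive, Siglec-F-negative, Ly6C-intermediate cells, and I'll check both identities on cytospins.

Third comes the deciding measurement: absolute eosinophils per lung, alongside neutrophils and CD4 T cells. Each population's percent loss is 100 × (1 − treated count / isotype count).

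Fourth, if eosinophils drop, I'll add anti-CCR3 and its matched isotype. That arm is only interpretable if neutrophils survive and eosinophils fall at least as far as they do with 1A8.

If the 1A8 effect repeats with eosinophils intact, or anti-CCR3 leaves resistance alone, I have support for neutrophils. If both antibodies lower resistance, eosinophil loss could account for both, and I'll need 1A8 in mice already lacking eosinophils to look for a separate role. If neither works in the repeat, neither cell appears necessary at that depth of depletion, and I'll turn to CD4 T cells and IL-13.

Counts won't tell me whether eosinophils were removed directly or lost a recruitment signal from neutrophils. For now, my draft will say that anti-Ly6G reduced hyperresponsiveness, implicating Ly6G-expressing cells that may include both populations.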